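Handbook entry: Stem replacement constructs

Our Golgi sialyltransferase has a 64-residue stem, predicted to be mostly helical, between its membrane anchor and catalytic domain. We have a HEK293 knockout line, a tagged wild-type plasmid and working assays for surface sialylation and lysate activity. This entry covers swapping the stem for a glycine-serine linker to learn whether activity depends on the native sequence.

1. Order linkers of about 5, 35 and 64 residues together. Matching the residue count does not control for length, because an extended chain reaches over twice as far per residue as a helix.
2. Make the 35-residue version your leading candidate. Linkers can be too long as well as too short, so it may keep activity that both others lose. Evidence for this starting point is thin, so assay all three beside wild type.
3. Judge from the best activity per unit enzyme. One full rescue shows that the sequence is unnecessary under these conditions, whereas one failure shows little.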